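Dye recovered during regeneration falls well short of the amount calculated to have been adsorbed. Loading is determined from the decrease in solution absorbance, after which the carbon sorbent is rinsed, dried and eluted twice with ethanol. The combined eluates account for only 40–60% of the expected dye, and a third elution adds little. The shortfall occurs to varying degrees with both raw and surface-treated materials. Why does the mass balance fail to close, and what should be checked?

Most likely, the missing dye is still on the carbon. Ethanol often removes only the weakly bound fraction, so a clean third eluate does not prove complete desorption. Check these in order:

1. Test stronger eluents on separate portions, using ethanol with about 0.1 M HCl for cationic dyes or aqueous ethanol with 0.01 to 0.1 M NaOH for anionic dyes. Confirm dye stability first, and include undried sorbent, since drying can hinder release.

2. Measure the rinses and a sorbent-free control. Dye that was rinsed away, degraded or lost to vessels and filters inflates the calculated loading.

3. Prepare standards in the eluent, because absorptivity changes with solvent, and spike a blank sorbent extract to check recovery.

4. For any char oxidized with nitric acid, scan the loading supernatant. Leached fragments may bind dye and shift its peak, overstating loading despite blank subtraction. If it has shifted, measure loading by validated chromatography instead.

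If a gap remains, report it as dye not recoverable under those conditions, and reload the sorbent to measure the capacity actually restored.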